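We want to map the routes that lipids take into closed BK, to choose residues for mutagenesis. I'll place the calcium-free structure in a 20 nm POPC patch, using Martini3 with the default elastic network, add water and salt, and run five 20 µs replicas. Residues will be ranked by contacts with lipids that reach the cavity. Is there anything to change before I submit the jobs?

You are tracing traffic into a space whose shape the model largely freezes. If that space normally remodels and changes its contents, the frozen version may attract different visitors, and their tracks will dominate your map.

At atomic resolution, the calcium-free cavity usually tightens, sheds water and takes in tails. Its Martini3 counterpart can stay flooded, possibly because the network resists those motions, and then receives just a few beads, chiefly headgroups. Your ranking could favour residues that touch passing headgroups and miss those that guide blocking tails, sending the mutagenesis to the wrong sites.

Pore hydration can control lipid entry, so add a matched set of runs with water excluded. Take out the cavity water and apply a repulsive flat-bottomed sphere, radius about 1.1 nm, to water beads alone. Because the sphere is fixed in space, hold the backbone at roughly 1 kJ/mol/nm² in both sets and check alignment. Make separate headgroup and tail maps for each set. Forced drying won't reproduce the side-chain movements, so check the dry-pore candidates against atomistic trajectories before ordering mutants.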